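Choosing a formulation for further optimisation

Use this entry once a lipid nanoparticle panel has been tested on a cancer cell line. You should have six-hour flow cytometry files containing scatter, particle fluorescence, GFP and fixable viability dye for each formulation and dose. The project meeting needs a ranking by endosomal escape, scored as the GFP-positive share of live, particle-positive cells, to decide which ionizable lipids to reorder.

Low scores arise both from poor escape and from particle-induced damage, which leaves cells loaded but almost silent. Separate these causes before ranking.

1. Back-gate each sample's particle-positive, GFP-negative singlets onto scatter, using untreated cells as the reference. Damage shows as a second population with reduced forward scatter.
2. Repeat the treatment and stain unfixed cells with propidium iodide (5 µg/mL) plus titrated Annexin V in calcium-containing binding buffer. Leave for 15–30 minutes in the dark at room temperature, dilute with buffer and acquire without a wash. This pair finds almost every damaged cell, whereas eFluor 450 can overlook around half.
3. Trust the fixable dye alone only where it matches that pair on treated cells, because its performance across lines and concentrations is poorly established.
4. Recalculate scores within the stain-negative main population, since silence in damaged cells could reflect either escape or translation.
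5. Present damaged fractions and absolute counts beside the scores at every dose. Otherwise, a toxic lipid could win on the strength of its survivors.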